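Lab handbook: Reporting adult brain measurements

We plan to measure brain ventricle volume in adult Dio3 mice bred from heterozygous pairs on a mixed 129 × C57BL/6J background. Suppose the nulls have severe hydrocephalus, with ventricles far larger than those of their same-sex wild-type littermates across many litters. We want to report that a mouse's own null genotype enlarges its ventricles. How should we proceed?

1. **Identify the claim.** Littermates can mislead when a match is read as normality, as in C57BL/6J Dio3 intercrosses, where every genotype is underweight around embryonic day 14.5. Your claim rests on a difference between siblings.

2. **Keep the littermate controls.** An influence shared by the whole litter could not, by itself, separate nulls from wild types. This claim needs no additional matings of wild-type parents.

3. **Compare volumes by genotype, accounting for litter and sex.** This respects the sibling structure. Report the enlargement relative to littermates, with its confidence interval and the genetic background.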